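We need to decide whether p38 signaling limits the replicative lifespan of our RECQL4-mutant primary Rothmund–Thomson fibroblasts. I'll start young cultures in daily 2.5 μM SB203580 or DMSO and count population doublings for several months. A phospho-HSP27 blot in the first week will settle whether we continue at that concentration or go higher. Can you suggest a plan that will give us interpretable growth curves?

In these young cells, phospho-HSP27 stays up at 2.5 μM even when SB203580 has removed the activated MK2 band. Your first-week check could therefore push you toward less selective doses and confound the growth curves.

Blot total MK2 that week. Identify its upper, activated band in DMSO, and require that treatment remove it while preserving the lower band. This establishes drug action only, since the lingering HSP27 signal might reflect either residual p38 activity or a separate pathway. Once the band is gone, run the lifespan experiment at 2.5 μM.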